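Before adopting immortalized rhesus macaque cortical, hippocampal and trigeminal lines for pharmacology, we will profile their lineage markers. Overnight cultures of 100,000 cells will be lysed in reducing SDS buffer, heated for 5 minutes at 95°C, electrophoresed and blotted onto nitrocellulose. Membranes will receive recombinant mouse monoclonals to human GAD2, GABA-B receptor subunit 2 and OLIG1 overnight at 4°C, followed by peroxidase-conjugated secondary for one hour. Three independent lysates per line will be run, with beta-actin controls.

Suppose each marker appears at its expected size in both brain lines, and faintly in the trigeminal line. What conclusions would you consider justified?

The antibodies target human proteins, which raises the question of whether they recognize the macaque versions. These proteins are highly conserved between the species, and the bands run at the expected sizes. Any affinity loss would also apply to all three lines, so it cannot explain the faint trigeminal signal.

Given consistent replicates and comparable, unsaturated actin bands, it is justified to conclude that the cortical and hippocampal cultures express GAD2, GABA-B receptor subunit 2 and OLIG1, and that the trigeminal culture expresses less of each. At the population level, both brain lines thus carry GABA-related and oligodendroglial-associated markers, and they are the better candidates to take into functional GABA pharmacology assays.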